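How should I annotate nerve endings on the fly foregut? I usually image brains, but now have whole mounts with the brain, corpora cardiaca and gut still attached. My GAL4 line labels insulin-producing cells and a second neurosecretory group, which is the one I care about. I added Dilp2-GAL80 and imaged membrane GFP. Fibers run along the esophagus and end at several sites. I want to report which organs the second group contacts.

Begin in the brain, by finding out whether the insulin cells are actually dark. It is tempting to cross them off because they express Dilp2, but a GAL80 transgene can fail in a whole population that expresses the corresponding gene. The likely reason is an unfavorable balance of GAL80 and GAL4. If that happened here, you would report insulin cell endings as belonging to your target. There is no general failure rate to lean on, so test your own genotype.

1. Give every cell type in the original GAL4 pattern a column on your scoring sheet. Retire a column only when staining shows that those cells lack the reporter. Everything else depends on this rule.

2. Counterstain with anti-Dilp2 and record the GFP-positive somata in each preparation. Use both the stain and location, since the insulin cells have other neurosecretory neighbors in the pars intercerebralis.

3. Where insulin cells are green, map their projections first. Their known routes include the median bundle and the nerves to the corpora cardiaca, aorta and foregut. A missing stretch may be dim or torn, so it does not prove that they were silenced.

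4. Pencil in the leftover branches as your target's. Expect trouble along the esophagus, where different neurosecretory axons travel together. Elimination is unreliable on a shared route, so leave that bundle, and any endings you cannot trace through it, without an owner.

5. Repeat the anatomy with a separate, more selective driver, concentrating on whether fibers reach each organ or stop short. Weak split-GAL4 lines may need a strong cytosolic reporter such as 20xUAS-6xGFP. Run the Dilp2 stain on these animals as well.

Should your inventory show that the second group is labeled by itself, you can skip the elimination and score its endings as they appear.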